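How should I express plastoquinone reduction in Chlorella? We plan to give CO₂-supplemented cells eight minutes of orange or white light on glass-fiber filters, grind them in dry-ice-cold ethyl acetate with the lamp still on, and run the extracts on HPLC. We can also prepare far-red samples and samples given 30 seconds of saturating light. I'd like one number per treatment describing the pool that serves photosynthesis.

Best answer: Most people would worry about the redox state shifting during harvest, but cold grinding under the lamp covers that. I'd look at the timing, since your obvious maximum lasts seconds and your treatments last minutes. A short push, however hard, reaches only the material immediately available. If a reserve slowly trades with that material and the assay counts both, a longer, gentler push can convert more.

Your extracts include stored plastoquinone as well as the working pool. Calling the saturated sample "fully reduced" could therefore make you overstate how reduced the working pool is.

In Chlamydomonas, that sample is no ceiling. It has about half of total plastoquinone reduced, even with DBMIB blocking reoxidation, whereas five minutes of moderate light can reduce about two-thirds, probably through exchange with stores. For Chlorella this is only a suspicion, so test it by sampling at 30 seconds and at two, five and eight minutes, tracking total plastoquinone per cell too. A climb past the reference would show that it isn't your ceiling either.

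For your one number, split each extract, reduce half with 5 mM NaBH₄, and divide the untreated plastoquinol signal by the treated one. Report this reduced fraction of the total first, with both references. Anything scaled between them is an index that may exceed 100%.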